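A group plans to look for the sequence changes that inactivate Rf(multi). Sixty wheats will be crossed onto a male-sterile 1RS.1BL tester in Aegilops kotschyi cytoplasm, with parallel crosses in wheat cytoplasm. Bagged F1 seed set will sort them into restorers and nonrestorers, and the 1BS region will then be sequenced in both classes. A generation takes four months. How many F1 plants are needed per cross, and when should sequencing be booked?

Both answers depend on the class labels, each of which assigns the outcome of one cross to one locus. Replication makes that outcome more precise, but cannot explain it. Offspring of two inbred parents are genetically alike, so if a working gene goes unseen in that combination, it may go unseen in them all.

Here the error would put functional alleles in the nonrestorer class. The group might hunt for mutations in intact genes, or dismiss a real mutation because other supposed nonrestorers lack it. Fertile crosses in wheat cytoplasm would give no warning, since they do not test 1BS.

Near-sterility in this F1 is insufficient evidence of a defective Rf(multi). On the limited evidence available, seed set usually returns to about 2 per spikelet in the first backcross, although there is still only one copy. The reason is unknown.

A handful of F1 plants per cross will therefore do, but the schedule needs at least four more months. Pollinate sterile F1s with the 1RS.1BL maintainer, and sow about twenty seeds per family to obtain ten 1B + 1RS.1BL plants, identified by markers. Score bagged heads alongside a single-dose restorer, the tester and wheat-cytoplasm controls, and move recovered families to the restorer class. Book sequencing once any remaining candidates have stayed sterile in further backcrosses and with a second tester.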